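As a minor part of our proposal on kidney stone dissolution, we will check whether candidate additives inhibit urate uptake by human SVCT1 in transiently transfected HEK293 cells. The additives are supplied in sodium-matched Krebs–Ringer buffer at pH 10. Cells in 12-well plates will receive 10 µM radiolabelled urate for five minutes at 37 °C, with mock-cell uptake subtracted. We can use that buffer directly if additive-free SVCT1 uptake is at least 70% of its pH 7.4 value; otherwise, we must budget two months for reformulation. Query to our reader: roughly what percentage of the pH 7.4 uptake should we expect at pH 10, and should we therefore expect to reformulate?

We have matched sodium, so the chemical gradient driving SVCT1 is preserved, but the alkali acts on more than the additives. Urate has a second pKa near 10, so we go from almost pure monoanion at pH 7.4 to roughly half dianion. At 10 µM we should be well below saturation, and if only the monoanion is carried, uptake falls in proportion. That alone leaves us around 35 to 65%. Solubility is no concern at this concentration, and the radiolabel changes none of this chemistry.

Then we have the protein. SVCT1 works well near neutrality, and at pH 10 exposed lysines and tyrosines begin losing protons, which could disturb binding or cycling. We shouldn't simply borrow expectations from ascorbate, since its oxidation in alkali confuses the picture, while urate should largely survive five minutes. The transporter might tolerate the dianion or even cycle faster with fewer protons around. Our estimate of 35 to 65% has assumed that uptake tracks the monoanion in bulk solution while the carrier's efficiency stays fixed. Do we actually know either? The pKa describes dissolved urate and says nothing about what the binding site accepts or which step limits cycling. Still, doubting those assumptions does not supply a better number, and the chemistry gives no warning that this transporter is an exception.

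Here we have to rely on what has been found experimentally: over five minutes in HEK293 cells, SVCT1 tends to take up tracer urate about as well at pH 10 as at 7.4. Why is unknown, and it does not prove that the dianion is carried. The evidence is thin enough to allow a modest change, and does not extend to long exposures.

We should expect roughly 100% of the pH 7.4 uptake and plan without reformulation. To cover the remaining risk that our buffer behaves differently, we can run one additive-free plate at both pH values, subtracting mock uptake at each, before screening.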